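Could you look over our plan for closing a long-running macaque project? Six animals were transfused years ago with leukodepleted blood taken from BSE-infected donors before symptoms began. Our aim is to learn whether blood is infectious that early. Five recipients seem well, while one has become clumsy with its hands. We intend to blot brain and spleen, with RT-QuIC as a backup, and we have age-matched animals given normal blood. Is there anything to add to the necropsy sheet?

Add the entire spinal cord with dorsal roots, from every animal. Transfusion can cause spinal disease that brain and spleen blots miss, and negative RT-QuIC cannot exclude it. Document weakness first. Fix cervical, thoracic and lumbar segments for prion protein immunohistochemistry and blinded lesion scoring, freezing short pieces between them. Specific deposits establish infection even without symptoms. Unexplained signs or lesions without deposits remain suspected disease, so exclude other causes of that clumsiness and consider bioassay. Evidence in macaques is sparse, which makes comparison with your aged controls essential.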